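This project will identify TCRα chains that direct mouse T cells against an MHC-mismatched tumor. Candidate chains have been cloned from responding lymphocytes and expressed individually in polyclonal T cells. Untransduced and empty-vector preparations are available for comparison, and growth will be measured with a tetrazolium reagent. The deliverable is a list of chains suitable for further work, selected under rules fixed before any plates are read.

**Screens.** Each chain will be tested against two mitomycin-treated stimulators: the tumor, and splenocytes carrying its MHC haplotype. Cytotoxic cells do not always proliferate against their targets, so tumor stimulation alone may miss roughly half of the useful chains. Both 72-hour assays will be run in triplicate and repeated independently.

**Advancement.** Assays will be analyzed separately by ANOVA with Tukey's correction. The allogeneic response must significantly exceed that chain's unstimulated and syngeneic backgrounds and the allogeneic responses of both control preparations. Success in either assay will advance the chain.

**Deciding endpoint.** Candidates will be incubated with untreated fluorescent tumor cells at 2:1 for 24 hours. Death will be calculated as propidium iodide-positive fluorescent targets divided by total fluorescent targets. Selection requires significantly more killing than control T cells produce, with a syngeneic tumor spared. This excludes chains recognizing only splenocyte antigens.

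**Audit.** Because the expected loss is poorly established, we will cross-tabulate both screens against killing and count confirmed killers detected only by splenocytes. A sample of chains failing both screens will also undergo cytotoxicity testing.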